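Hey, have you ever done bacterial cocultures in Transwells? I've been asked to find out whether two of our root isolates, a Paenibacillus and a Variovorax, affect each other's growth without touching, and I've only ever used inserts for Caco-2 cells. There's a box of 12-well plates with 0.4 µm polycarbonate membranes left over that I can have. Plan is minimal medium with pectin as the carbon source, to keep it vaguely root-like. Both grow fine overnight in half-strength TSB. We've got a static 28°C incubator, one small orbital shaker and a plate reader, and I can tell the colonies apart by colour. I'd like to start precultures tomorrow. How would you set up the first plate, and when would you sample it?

Those inserts should work. Use 0.5 mL inside and 1.5 mL below, with 0.2% pectin medium on both sides:

- Give three wells Paenibacillus, the likelier pectin degrader, below and Variovorax above.
- Give three Paenibacillus below and sterile medium above.
- Give three Variovorax above and sterile medium below.
- Use two for both strains mixed at the same 3:1 ratio, to compare with contact, and one as a blank.

Wash the overnight cultures twice in carbon-free medium, since TSB carryover supports growth, and start each at OD600 0.02. Incubate at 28°C in a humid box, at about 100 rpm if the shaker fits inside. Otherwise, static is fine for a first run.

Sample at 0, 24, 48 and 72 hours, then every two days until counts plateau, mixing each compartment and taking 20 µL for dilution counts on half-strength TSA. Plate the sterile sides too, because bacteria sometimes cross 0.4 µm membranes, and watch for the wrong colony colour in cocultures. Trust counts over OD, as pectin and slime can distort readings.

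Tomorrow, also start each strain in pectin medium with and without vitamins, which some Paenibacillus need. If only one grows, carry on with that one below, as it may feed the other. If neither does, add 0.01% yeast extract throughout.

Swap positions on the second plate, controls included, since the compartments differ in volume and aeration. This takes Variovorax from 25% to 75% of the inoculum, so if it only scavenges released sugars, it could drain enough to stall both strains. Other pairs catch up or benefit, so check by varying ratio and pectin concentration within one layout.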